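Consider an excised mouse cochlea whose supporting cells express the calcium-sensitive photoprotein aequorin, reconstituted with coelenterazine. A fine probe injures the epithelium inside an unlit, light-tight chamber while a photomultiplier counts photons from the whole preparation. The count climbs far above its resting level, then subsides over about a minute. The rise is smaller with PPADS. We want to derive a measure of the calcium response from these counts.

Under two-photon excitation, recorded light is indicator emission plus laser-evoked tissue background plus detector counts. Cochlear damage can raise the tissue term for about a minute in a PPADS-sensitive way, so isolating calcium requires identically injured indicator-negative tissue.

Here nothing illuminates the preparation, so that term is zero. What remains is C = L + D, where C is the measured count rate, L is aequorin emission and D is the dark rate. Hence L = C − D. Divide L by the total counts remaining, including a final discharge by lysis in excess calcium, and apply the usual aequorin calibration.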